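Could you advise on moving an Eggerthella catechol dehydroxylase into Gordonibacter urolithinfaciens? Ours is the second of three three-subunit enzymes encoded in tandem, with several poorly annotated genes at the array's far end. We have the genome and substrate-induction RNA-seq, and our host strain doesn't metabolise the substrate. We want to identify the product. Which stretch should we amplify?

Background conversion won't confuse you, as the host leaves your substrate alone. However, you are extracting one unit from a group that may share its support. Shared helpers can lie some distance away, carry uninformative names and stay switched on constantly, so nothing marks them as belonging to any one unit.

Those distant genes are probably your enzyme's helpers. Amplify only its subunits and you risk a false negative for the right substrate.

For these enzymes, take the cluster as the unit and disregard how relevant each gene sounds. The dopamine enzyme requires five accessory genes in Gordonibacter, among them a helicase-domain gene and a hypothetical one, and cannot use the catechin cluster's set. Gene-by-gene evidence stops at that locus, so yours needs testing.

Include every co-induced neighbour and the regulators, then add the array's own end block with its promoter, even if your RNA-seq shows no induction there. Compare related clusters to place the boundaries, and confirm product by LC–MS/MS before removing anything.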